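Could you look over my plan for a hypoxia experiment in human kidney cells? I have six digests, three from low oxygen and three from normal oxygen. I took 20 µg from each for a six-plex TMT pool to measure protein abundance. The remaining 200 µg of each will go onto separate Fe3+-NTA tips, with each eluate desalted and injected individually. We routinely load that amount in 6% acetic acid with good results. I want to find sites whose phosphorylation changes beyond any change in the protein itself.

Your routine enrichment suits this experiment. When TMT and Fe3+-NTA appear in one plan, I check whether tagged peptides ever touch the tip. If they do, phosphopeptides can be lost in the flow-through at 6% acetic acid, and I would load at 0.5%, around pH 3, and measure recovery with labeled material. Your tags went only into the aliquots for protein abundance. The portions being enriched are unlabeled, so your experience with this buffer and input carries over.

I would proceed as follows.

1. Desalt the six 200 µg portions and dissolve them in your normal 6% acetic acid loading buffer.
2. Charge six tips from one batch of resin and equilibrate them in that buffer. Load the samples in one session, alternating between the oxygen conditions.
3. Wash, elute and desalt exactly as you normally do, keeping volumes and timing alike across tips.
4. Inject the eluates in random order. Quantify phosphopeptides by precursor area, and apply your standard identification and site localization filters.
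5. Log-transform and normalize the areas. Check replicate agreement and missing values, since each sample had its own tip and injection.
6. Run the TMT pool without enrichment, and calculate normalized protein abundances from its reporter ions.
7. For each site, subtract the protein's log2 fold change from the phosphopeptide's log2 fold change. Test that difference with a model that includes the uncertainty of both measurements, and control the false discovery rate.

Report sites separately when their parent protein was not quantified, because you cannot adjust those for abundance. You have no need for extra digest or a buffer pilot before starting.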